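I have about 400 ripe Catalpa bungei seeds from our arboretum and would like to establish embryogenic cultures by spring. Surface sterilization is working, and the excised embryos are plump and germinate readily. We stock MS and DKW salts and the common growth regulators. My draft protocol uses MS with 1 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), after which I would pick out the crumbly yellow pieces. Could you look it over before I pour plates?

Replace that medium with MS containing 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA), and keep the green, compact callus. On 2,4-D with little cytokinin, mature embryos of this tree tend to give only brown callus that dies after transfer. With BA dominant, expect green callus on a little over half.

Add 3% sucrose and 0.3% Phytagel, adjust to pH 5.6–5.8, and incubate whole embryos in darkness at 25°C. Separate the cotyledons, hypocotyl and plumule onto the same medium as they emerge. Score each color at 20 days, and subculture every three weeks.

Embryogenic tissue takes two more media. First, put green callus on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days at about 50 µmol/m²/s. Then move the pieces that turn yellow-green to 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA for about 20 days. Tissue left on DKW is unlikely to become embryogenic.

Plan on a few embryogenic calli per hundred explants. The recipe rests on narrow evidence, so follow an early batch through to embryos.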